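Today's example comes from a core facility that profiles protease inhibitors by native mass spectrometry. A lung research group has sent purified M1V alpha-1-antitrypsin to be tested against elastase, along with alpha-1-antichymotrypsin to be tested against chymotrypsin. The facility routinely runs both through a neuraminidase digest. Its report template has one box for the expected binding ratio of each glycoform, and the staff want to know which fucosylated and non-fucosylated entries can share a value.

Assay each inhibitor both before and after neuraminidase, using the same substoichiometric protease dose. Across at least three independent repeats, compare complex/free ratios for forms one fucose apart, and merge entries only when they agree within tolerance, allowing for uncertainty. Why not just confirm that the fucose remains? Because its presence does not guarantee its function. Antitrypsin M1V loses its fucose advantage on desialylation, seemingly because the sialylated tips deliver the effect, so its digested entries merge. Antichymotrypsin keeps its advantage, so its entries stay separate. The same digest has different functional consequences.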